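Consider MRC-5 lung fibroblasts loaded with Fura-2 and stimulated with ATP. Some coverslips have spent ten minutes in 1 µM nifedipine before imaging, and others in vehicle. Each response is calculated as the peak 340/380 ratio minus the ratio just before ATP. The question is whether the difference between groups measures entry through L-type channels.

Let R₀ be the resting ratio and P the peak, so controls yield P − R₀. Nifedipine may itself add D, giving P − R₀ − D if the peak is unchanged. Thus D masquerades as inhibition. Because D is poorly characterised, it must be measured.

First establish that 50 mM KCl, replacing equimolar NaCl, evokes entry; otherwise, L-type involvement is doubtful. Next, measure R₀ for two minutes before nifedipine and follow D(t) = R(t) − R₀ throughout the ten-minute exposure, against vehicle. Interpret ATP responses only if D stays within noise, since even a transient may deplete stores, which subtraction cannot repair.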